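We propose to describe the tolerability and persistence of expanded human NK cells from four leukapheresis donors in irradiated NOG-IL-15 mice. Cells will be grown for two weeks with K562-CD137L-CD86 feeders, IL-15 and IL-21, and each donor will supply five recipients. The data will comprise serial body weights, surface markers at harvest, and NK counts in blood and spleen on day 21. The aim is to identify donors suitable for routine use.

**Cell preparation.** All donors will be assessed using cells that are washed on culture day 10 and kept without cytokines until harvest on day 14. Maintaining cytokines throughout causes recipients to lose weight 24–48 hours after injection. Although usually temporary, the loss is aggravated by irradiation and is severe with certain donors. We would therefore risk harming mice and rejecting useful donors over an avoidable effect. Withdrawing cytokines for the final 2–4 days prevents it while preserving persistence and antibody-dependent antitumor activity.

**Transfer.** Mice will receive 0.9 Gy on the day the cultures are washed. Four days later, each will receive one intravenous dose of ten million cells. Five further mice will undergo the same irradiation and receive vehicle.

**Weight analysis.** Animals will be weighed immediately before injection and daily for at least three days afterward. Approved humane endpoints will apply throughout. Change will be calculated as 100 × (current weight − baseline weight) / baseline weight. Each animal's lowest value will be plotted by donor beside the vehicle values. Donors will be kept separate because resting has not been shown to protect with every one.

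**Cell analysis.** We expect rested cells to have reduced CD69 and to retain CD16, NKp46 and NKG2D. These markers will be descriptive only. CD69 is not an established predictor of tolerability, which will be judged from weight. Day 21 persistence will be reported as NK cells per microliter of blood and per spleen.

**Decisions.** Comparable losses in vehicle and cell groups will prompt a review of irradiation and handling. Where only a donor's cell recipients lose weight, our first attempt at a remedy will be to extend the rest or replace that donor. Donors whose recipients maintain weight and retain NK cells on day 21 will be accepted for routine use with the four-day rest.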